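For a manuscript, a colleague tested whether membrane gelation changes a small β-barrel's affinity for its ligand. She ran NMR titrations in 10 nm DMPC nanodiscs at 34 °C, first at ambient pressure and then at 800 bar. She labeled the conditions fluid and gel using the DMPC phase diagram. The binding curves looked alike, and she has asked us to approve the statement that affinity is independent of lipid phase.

The statement is not yet supported, because the titrations may never have sampled different phases. Protein-free discs should gel near 60 × (34 − 25) = 540 bar. A small embedded barrel can add 600–650 bar, moving the midpoint to nearly 1200 bar. Her sample was probably mostly fluid at 800 bar.

The correction is known from only one system and could differ even in direction, so she should measure it. She needs acyl-chain proton intensities every 100 bar, after 15 minutes of equilibration, for empty discs and for loaded discs with and without ligand. Gelation should give a sigmoidal inflection that shifts upward on warming and vanishes in a low-melting unsaturated analog.

She should then titrate on both sides of the loaded-disc transition, cooling toward 25 °C if it is out of reach. Matching titrations in the unsaturated lipid will help isolate direct pressure effects. Even then, her claim should concern gelation of the outer lipids, because simulations suggest that the two shells nearest the barrel stay disordered.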